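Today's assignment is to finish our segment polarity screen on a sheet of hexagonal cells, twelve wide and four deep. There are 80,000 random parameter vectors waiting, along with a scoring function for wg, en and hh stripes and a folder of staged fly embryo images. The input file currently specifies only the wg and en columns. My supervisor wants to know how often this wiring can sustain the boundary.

Fly embryos express ci and ptc before en, so their products are already around when my clock starts. If I let them default to zero, I create a race between WG activating en and CN building up to repress it. A cell that loses can stay wrong permanently, even with parameters that could hold the boundary. That might shrink my count severalfold.

So each vector needs its own background. I'll take a lone cell, fix EN and HH at zero, and solve for zero net change in ci, CI, CN, ptc and PTC. This loop can oscillate, so I want a root finder, with several guesses to check uniqueness.

The answer goes into every column except the en columns, which keep zeros for those five. The wg columns get it too. Then I'll set wg/WG and en/EN to 1 in their stripes and leave hh at zero.

I can't assume the size of the gain on my sheet, and I am making the task easier with an approximate background. I'll run the same vectors both ways and hand over both fractions.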